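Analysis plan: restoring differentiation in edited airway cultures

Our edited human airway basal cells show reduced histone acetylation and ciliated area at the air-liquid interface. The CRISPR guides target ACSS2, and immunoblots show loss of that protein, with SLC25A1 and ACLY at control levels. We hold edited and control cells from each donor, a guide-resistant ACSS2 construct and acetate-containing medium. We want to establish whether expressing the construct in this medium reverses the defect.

Rationale. Supplying ACSS2 and acetate can fail, or make ciliation worse, when the lesion lies in SLC25A1 or ACLY. In that setting, one source of acetyl-CoA is being asked to replace another. Our lesion is in ACSS2, so the construct returns the very enzyme that was removed. A conventional add-back is appropriate, and no citrate delivery arm is needed.

1. For each donor, we will prepare control and edited cells carrying either empty vector or wild-type ACSS2. A further edited group will receive catalytically inactive ACSS2.

2. We will titrate expression to approximately the endogenous level and confirm by immunoblot that the active and inactive proteins are similarly abundant.

3. All groups will share one medium lot, with its acetate concentration recorded. Inserts will be seeded at equal density and lifted to air once confluent.

4. Early in differentiation, we will measure acetyl-CoA per cell and acetylated H3 relative to total H3.

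5. The primary outcome will be ciliated area at three weeks, scored blind in systematically sampled fields. FOXJ1 mRNA, goblet cell frequency and cell density will be secondary outcomes.

6. Fields will be averaged within inserts, and inserts within each donor and condition. The primary contrast is edited cells with wild-type ACSS2 minus edited cells with empty vector. We will report the mean paired difference across donors with its 95% confidence interval, along with any remaining gap to control cells.

Interpretation. Recovery with the active enzyme alone will be read as evidence that the defect reflects lost ACSS2 activity. Recovery with both constructs would suggest a noncatalytic role. If neither helps, we will examine transduction efficiency, expression timing and off-target editing.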